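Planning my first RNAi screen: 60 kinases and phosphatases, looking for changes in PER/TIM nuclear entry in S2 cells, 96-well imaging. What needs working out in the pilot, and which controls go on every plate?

Use the pilot mainly to find a fixation time when about half the control cells show nuclear PER/TIM, so you can detect both earlier and later entry. I'd use a stable, inducible line with tagged PER and TIM, since transient transfection adds considerable noise. Fix hourly from one to ten hours after induction. Heat shock gives a sharp start but can heat plates unevenly, while copper induction is easier but less synchronous.

Before making the line, compare entry with full-length importin α1 or empty vector co-transfected. It imports TIM, which carries PER, and some S2 sublines seem to have too little, which could mask hits. If it markedly improves entry, screen with a fixed amount, keeping matched wells without it since excess might hide subtle defects.

Next, establish knockdown. Start with 20,000 cells and 1 to 2 µg dsRNA per well, bathe serum-free for 45 minutes, then add complete medium and leave for four days. Check a few targets by qPCR, aiming for at least 70% depletion. Transfer to concanavalin A coated glass plates for imaging, at a density that lets you segment at least 200 double-positive cells per well.

Every plate should carry about eight scattered lacZ dsRNA wells (GFP dsRNA can silence your tags), untreated and uninduced wells, and Diap1 dsRNA, which kills cells when RNAi is working. Add three or four wells each of controls that shift entry. Try importin α1 knockdown for a block, sgg or CK2 for a delay and dbt for an advance, keeping whichever prove reliable, as DBT also affects PER stability. Before screening, check that these separate clearly from lacZ on two different days.

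Fill the outer wells with buffer and split the library across plates, using two non-overlapping dsRNAs per gene and three independent runs. Score the nuclear to cytoplasmic ratio of each protein, normalise within plates, and treat wells as your replicates. Record cell number and total fluorescence too, because toxicity or protein loss can mimic altered entry. Confirm hits with a full time course.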